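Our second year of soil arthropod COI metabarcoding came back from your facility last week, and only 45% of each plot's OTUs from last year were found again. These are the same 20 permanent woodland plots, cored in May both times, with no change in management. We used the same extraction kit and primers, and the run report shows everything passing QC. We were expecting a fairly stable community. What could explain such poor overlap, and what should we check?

The likeliest explanation is incomplete sampling, and 45% overlap is quite plausible for a stable soil community. Soil arthropods are very patchy, so new cores catch different animals, and rare OTUs drop in and out during PCR. Passing run QC says nothing about either.

First, though, rule out a processing mismatch, since that is cheapest to fix. If the years were clustered separately, OTUs may not correspond. Reprocess both years' raw reads together with identical settings, cluster at 97%, keep only arthropods, filter likely pseudogenes and compare at equal read depth. Check the blanks too, and any mock community.

Then see which OTUs went missing. If they mostly had few reads or occurred in few plots, and overlap rises sharply when you pool all 20 plots, sampling is the explanation. The best benchmark is overlap between replicate cores from the same plot and year. If that is also near 45%, there is little sign of extra turnover.

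If common OTUs vanished across most plots, suspect a batch effect or a different spring, especially in soil moisture. Rerunning six to eight stored extracts from each year together will separate these, as a PCR or sequencing effect should disappear. Check that sample storage matched as well.

Next May, take more cores per plot, process some separately, and run three PCR replicates.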